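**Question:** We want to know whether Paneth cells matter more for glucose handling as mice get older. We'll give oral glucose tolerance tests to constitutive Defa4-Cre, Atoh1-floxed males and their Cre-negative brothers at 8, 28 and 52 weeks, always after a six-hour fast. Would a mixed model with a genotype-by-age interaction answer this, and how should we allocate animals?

**Best answer:** Reading the interaction that way assumes that a tool defined by one marker removes the same population at every stage. But markers can take in additional populations once conditions move beyond those originally examined. In cell reprogramming, the accepted oligodendrocyte marker O4 turns up on fat stromal cells that haven't fully converted, and they get counted as successes.

In your design, age could change which cells are missing. Enteroendocrine cells also require Atoh1, and their hormones promote insulin release after oral glucose. Losing them could produce an interaction that you would report as the growing importance of Paneth cells.

That risk is real, because this cross is not Paneth-specific for life. It serves that purpose at 6–10 weeks, but at your two later ages you should expect widespread secretory loss in the small intestine, with the colon spared. Support is limited, and timing without inflammation needs checking.

Allocate extra mutants and controls for histology at all three ages. Count lysozyme, MUC2 and chromogranin A cells per crypt-villus unit, with colon as a positive control for the latter two. Keep the mixed model, but interpret each time point according to the lineages actually absent.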